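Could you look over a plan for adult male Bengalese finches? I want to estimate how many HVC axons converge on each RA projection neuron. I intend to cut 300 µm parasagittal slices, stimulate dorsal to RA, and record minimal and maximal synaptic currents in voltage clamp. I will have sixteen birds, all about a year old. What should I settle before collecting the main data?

Settle the cutting plane, because you can count only the inputs you can stimulate. In male zebra finches, a straight parasagittal cut may yield smaller maximal HVC currents than one tilted by 26°. That advantage is unquantified, and your species needs its own comparison before you borrow the angle.

1. Take a few of your birds and divide each brain at the midline. Slice one half straight. Glue the other, dorsal side down, to a 26° ramp. Alternate side and cutting order.
2. Choose the slice with the most RA and HVC fibers from each half, and search for the best electrode pair identically in both.
3. In several cells per slice, measure single-fiber currents at 25–75% failures, then the maximal current, which should not grow with a more than threefold stronger stimulus.
4. Look for consistently larger maxima with similar single-fiber currents, which means more inputs are being recruited.

If the tilted halves show that pattern, cut all remaining birds on the ramp. If they do not, check the tilt's direction, and use straight slices throughout if a correctly oriented tilt still adds nothing.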